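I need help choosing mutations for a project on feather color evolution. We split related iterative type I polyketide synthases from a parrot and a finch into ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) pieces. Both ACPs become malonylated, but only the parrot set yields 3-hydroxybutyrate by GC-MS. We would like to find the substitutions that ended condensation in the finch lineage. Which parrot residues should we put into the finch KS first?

First assay the unmodified finch KS-AT with *E. coli* holo-ACP alongside its own carrier, because there may be no loss of activity to map. An excised ACP can be loaded and still give nothing with an active KS. A naturally separate carrier can succeed where revised boundaries and conditions fail. Support for this is slim, but your own comparison will cost less than a mutant library.

Begin by measuring each carrier's phosphopantetheinylation by mass spectrometry so that you can match holo concentrations. Confirm KS priming and carrier loading, with a no-AT control for self-malonylation. If necessary, use Sfp and the appropriate acyl-CoAs to convert apo-ACP into acetyl-ACP and malonyl-ACP.

Set up 50 µL reactions containing 5 µM KS-AT, 5 µM KR, 100 µM carrier, 4 mM NADPH and 50 µM each of acetyl-CoA and malonyl-CoA. The buffer is 50 mM phosphate at pH 7.5, with 10% glycerol and 1 mM DTT. Keep the parrot set as your positive control.

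After three hours at room temperature, bring the samples to 0.35 M KOH and heat for 20 minutes at 65 °C. Acidify, extract into ethyl acetate, dry, silylate and compare with authentic 3-hydroxybutyrate by GC-MS. Require the signal to fall with cerulenin or without KS-AT. Also test a catalytic cysteine-to-alanine mutant to exclude host enzymes.

If the bacterial carrier gives product, the finch KS is competent, and you should drop the search for inactivating substitutions. That result would not reveal its native rate or what it makes in the bird.

If both carriers fail, check that the finch KR reduces both acetoacetyl-ACPs. Then consider a tethered ACP construct and test the full-length finch synthase, since cutting may have compromised the KS fragment. Choose residue swaps only if the defect persists in intact, phosphopantetheinylated protein and can be traced to the KS.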